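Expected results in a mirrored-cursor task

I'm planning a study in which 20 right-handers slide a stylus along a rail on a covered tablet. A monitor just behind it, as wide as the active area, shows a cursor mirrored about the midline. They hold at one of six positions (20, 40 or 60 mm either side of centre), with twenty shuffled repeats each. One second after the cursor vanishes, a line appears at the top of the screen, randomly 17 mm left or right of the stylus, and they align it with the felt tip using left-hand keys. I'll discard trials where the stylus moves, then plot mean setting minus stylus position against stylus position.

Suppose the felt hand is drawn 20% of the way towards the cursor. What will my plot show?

With the stylus at x and rightward positive, the cursor lies at −x, a displacement of −2x. A 20% pull puts the felt hand at 0.6x, so a faithful setting minus stylus position equals −0.4x.

That felt position must first survive the delay and adjustment. Some fading is possible, but a few seconds with a stationary, hidden hand provides little new position information, and trials with movement are discarded. Most of the shift should remain.

It must then be transferred to the screen, where errors can arise without any mismatch. A constant leftward or rightward bias changes only the intercept. Compression or expansion of reported positions would change the slope, but the monitor is close and matched in width. An error of roughly 3 mm at the outer positions would alter the slope by 0.05, whereas cancelling the effect would take 24 mm. This limits the precision of the recovered percentage without threatening the pattern.

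Finally, settings may stop short, towards the line's starting point. Left and right offsets cancel on average, although their centring on the true stylus position could slightly shrink the effect. Even a 10% shortfall would only change the slope to −0.36.

The plot should show an approximately straight, descending line through or near the origin, with a slope of about −0.4. Stylus positions of −60, −40 and −20 mm should give errors near +24, +16 and +8 mm, and positions of +20, +40 and +60 mm should give about −8, −16 and −24 mm.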